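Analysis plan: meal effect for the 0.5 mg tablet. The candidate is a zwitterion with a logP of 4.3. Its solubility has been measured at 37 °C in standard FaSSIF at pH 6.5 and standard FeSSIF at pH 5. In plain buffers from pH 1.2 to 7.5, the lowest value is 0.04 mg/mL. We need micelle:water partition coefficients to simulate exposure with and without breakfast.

Fit the coefficients to the existing FaSSIF and FeSSIF values, and simulate both states as usual. These media can mislead when a lipophilic zwitterion's fasted absorption is limited by solubility, because they omit fatty acids that may lower micellar solubility. That would call for a separate fit in media containing oleic acid and cholesterol. Here, however, 250 mL of plain buffer dissolves at least 10 mg, twenty times the dose. The drug needs no micelles to dissolve, so even halving their contribution would barely change predicted exposure. No additional media are planned.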